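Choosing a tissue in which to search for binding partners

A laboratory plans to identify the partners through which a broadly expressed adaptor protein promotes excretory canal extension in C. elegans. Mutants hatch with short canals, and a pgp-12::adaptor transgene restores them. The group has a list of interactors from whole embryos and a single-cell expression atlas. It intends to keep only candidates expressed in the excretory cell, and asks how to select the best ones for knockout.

The filter assumes that the adaptor works in the excretory cell, which this rescue suggests but does not prove. The pgp-12 promoter, like glt-3, also drives reporters in other embryonic tissues, and extension begins before hatching. If those tissues supply the rescue, filtering could discard the real partners. Additional lines would share the same weakness. Settle the location first.

1. Define the period of action. For a hatching defect, include the embryonic stages leading up to it.

2. Image whole embryos throughout that period with a reporter for the exact promoter fragment, ideally at matching copy number. This check matters most, since the evidence for extra expression is qualitative and no false rescue has been shown.

3. If other cells are labeled, repeat the rescue using the 785 bp upstream of the T28H11.8 start codon. Expression from this fragment has been seen only in the excretory cell, beginning in threefold embryos.

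4. Check its onset against the reporter and atlas. Transcripts appear several hours after the cell is born, so it may miss lumen initiation. Failed rescue, or lumen remaining after depletion, is inconclusive.

5. Test necessity by tagging the endogenous adaptor with ZF1 and expressing ZIF-1 from the validated driver. This also removes maternal protein.

6. Compare hatching with and without the tag, because endogenous ZIF-1 degrades tagged proteins in early embryonic somatic cells. If the adaptor is needed then, use the viable zif-1(gk117) background, which still permits driver-dependent depletion.

7. Verify that the adaptor vanishes from the excretory cell and remains in its neighbors. Both tag-only and driver-only animals should hatch with normal canals. Repeat the depletion with the tagged allele over a null, where a stronger defect suggests incomplete removal.

If validated rescue or specific depletion places the activity in the excretory cell, apply the filter and favor candidates expressed during outgrowth. Otherwise, keep candidates from other embryonic tissues until further evidence, such as mosaic analysis, resolves the site.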